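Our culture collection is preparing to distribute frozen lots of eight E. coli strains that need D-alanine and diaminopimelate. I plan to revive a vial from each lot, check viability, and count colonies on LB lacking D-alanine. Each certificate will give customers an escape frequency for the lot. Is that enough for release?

An LB-only certificate could understate escape about tenfold, because some such strains yield that many more D-alanine-independent colonies on brain-heart infusion agar with sucrose and magnesium. Plate washed cells from independent cultures on both agars, with diaminopimelate throughout, with and without D-alanine. Once counts plateau, divide each selective count by its own agar's supplemented count, allowing for dilution. Confirm escapees by restreaking under the same selection. Print both frequencies with their media, advise customers to test persistence in their own application, and release each lot against the higher confirmed figure.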